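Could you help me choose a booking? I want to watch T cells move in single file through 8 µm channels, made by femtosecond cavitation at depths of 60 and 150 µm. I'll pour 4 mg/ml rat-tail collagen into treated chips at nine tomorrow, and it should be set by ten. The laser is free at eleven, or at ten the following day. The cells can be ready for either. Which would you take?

Your two slots would give you a one-hour-old gel or a day-old one, and that matters for a method that works by shoving material aside. The shove is temporary. Whether the gap survives depends on the surroundings, which may go on maturing long after they appear finished.

In your chips, a bubble does the shoving and the collagen has to preserve the result. With the earlier slot, expect the lumens to close as the bubbles collapse. We think the young network is too weakly crosslinked, though that hasn't been established. Your T cells would be left without channels, and you could easily decide that 8 µm is too tight for them.

Take the later slot. Being set doesn't mean collagen is ready for the laser, whereas about 24 hours of ageing gives stable channels of your size in your material. Keep the chips hydrated throughout, and pour a spare for calibrating the dose at both depths, since deeper channels come out narrower. After writing, allow up to two hours for the gas to go. Then check the cross-sections by confocal reflectance and run 0.5 µm beads through before adding any cells.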